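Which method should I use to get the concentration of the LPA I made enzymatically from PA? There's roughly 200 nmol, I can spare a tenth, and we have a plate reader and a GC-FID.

I'd use a total phosphate assay with malachite green on the plate reader. Each LPA has one phosphate, leftover fatty acid doesn't register, and 20 nmol is plenty.

First run about 5 nmol on TLC beside LPA and PA standards and stain with primuline, because residual PA would count as LPA. If it's free of PA, dry three portions of about 2 nmol in acid-washed glass tubes, alongside solvent blanks and 0.5 to 5 nmol phosphate standards. Digest with 50 µL of 70% perchloric acid at 180 °C for 30 minutes in a hood rated for it. Without that hood, ash with magnesium nitrate, then heat in dilute HCl. Dilute to an acidity your reagent tolerates, develop for 20 minutes and read at 620 to 660 nm. Include an undigested portion to reveal free phosphate, and avoid detergent-washed glassware, a common source of high blanks.

GC-FID is better if PA remains, you used phosphate buffer, or you want the acyl composition. Separate about 10 nmol by TLC, since GC would also count free fatty acid and any monoglyceride, which bee venom PLA2 preparations can produce. Scrape the LPA band and add 5 nmol of 17:0 fatty acid. Heat in 1 mL of 2.5% sulfuric acid in methanol at 80 °C for an hour, add water, extract into hexane and concentrate to 50 µL. Each mole of sample methyl ester represents one mole of LPA.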